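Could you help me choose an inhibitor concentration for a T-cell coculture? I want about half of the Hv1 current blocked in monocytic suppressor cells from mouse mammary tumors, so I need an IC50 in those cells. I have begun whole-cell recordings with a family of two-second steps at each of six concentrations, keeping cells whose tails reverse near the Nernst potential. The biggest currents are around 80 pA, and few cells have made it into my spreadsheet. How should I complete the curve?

Change how you collect the points before fitting anything. With so little current, leftover leak biases tail reversal toward 0 mV, so your rule probably excludes real Hv1 recordings. Long steps also seem hard on these cells, though that has not been quantified. Your curve could end up describing a few unusual survivors.

Prepare well-buffered, impermeant-ion solutions at pH 6.2 for the pipette and 7.4 for the bath. Hold at −80 mV and deliver a two-second ramp from −60 to +150 mV every 10–15 seconds.

Correct each ramp separately. Fit its linear, subthreshold portion from −60 to −30 mV with I = aV + b, then calculate I(corrected) = I(measured) − (aV + b). Take the mean near +145 mV from two or three settled sweeps. This matters greatly for an IC50, because leak can rival your signal and would look like current that resists the drug.

Identify the channel by lowering bath pH to 6.4, 6.2 and 5.7 and restoring it. Look for a reversible loss of current and a threshold that climbs about 40 mV per unit from near −15 mV. Keep cells that show this, have stable leak and baseline, and stand well above subtraction error. Choose numerical limits from your pilot noise and drift, with no reversal requirement.

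Back at pH 7.4, give each cell only one or two concentrations. Calculate plateau current over baseline, and divide by the corresponding fraction in time-matched vehicle cells. End with 200 µM ClGBI, whose washout is slow, expecting roughly 75% block as supporting evidence. Pool cells and fit f = 1/[1 + (C/IC50)^n], where f is the remaining fraction, C the concentration and n the slope.

Treat the result as an apparent IC50, since altered gating can reduce ramp current too. Use reversal in granulocytic cells as an indirect check for drug effects on internal pH. Because coculture conditions differ, test concentrations on both sides of your estimate.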